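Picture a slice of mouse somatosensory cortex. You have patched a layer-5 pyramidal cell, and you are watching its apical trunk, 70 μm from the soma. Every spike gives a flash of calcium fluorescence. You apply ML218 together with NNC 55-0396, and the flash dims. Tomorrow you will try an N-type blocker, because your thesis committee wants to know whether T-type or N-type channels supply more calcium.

That dimming cannot establish substantial T-type influx, because here these drugs also lower the dendritic spike, which should open fewer channels of other kinds. Tomorrow, expect calcium to rise, since N-type block removes BK potassium channel activation and broadens the spike.

So image voltage at that same spot with each drug. If height or width changes, subtraction gives no channel share. Retest N-type block after silencing BK with 1 μM iberiotoxin, taking 1 − (both drugs)/(iberiotoxin alone) as its share during the broadened spike. Labs disagree about these effects, so check their size and direction wherever you work.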